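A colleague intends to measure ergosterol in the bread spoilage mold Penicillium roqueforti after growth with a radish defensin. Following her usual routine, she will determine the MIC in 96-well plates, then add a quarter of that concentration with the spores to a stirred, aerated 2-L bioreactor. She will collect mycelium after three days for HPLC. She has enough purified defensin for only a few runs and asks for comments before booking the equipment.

The plan needs a growth check before it consumes her protein. A concentration that permits growth in wells need not permit it in another vessel. With the antifungal protein AfpB, shaken cultures of one Penicillium digitatum strain lose about 95% of their biomass at around 1/130 of the reported plate MIC. That does not establish anything about her defensin, but a comparable gap would leave her reactor without a harvest.

She should run the plate assay alongside four cultures, all sharing one defensin batch and spore suspension: untreated, MIC/4, MIC/32 and MIC/256. These belong in the reactor under its final settings, since a smaller substitute would introduce another change of format. Together they use only about 14% more defensin than a single MIC/4 run.

She should weigh the mycelium on day three. Adequate growth at MIC/4 supports her original choice. If that yield is too small and the control is healthy, replicated twofold steps down from the lowest failing dose are worth trying next. I recommend booking these pilot runs first and choosing the HPLC experiment's dose from their yields.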